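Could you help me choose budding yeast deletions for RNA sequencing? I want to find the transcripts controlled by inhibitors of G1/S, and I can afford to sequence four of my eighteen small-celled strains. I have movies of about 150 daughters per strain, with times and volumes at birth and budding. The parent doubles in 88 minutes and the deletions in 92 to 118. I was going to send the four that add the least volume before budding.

Each volume in your movies results from how long a daughter waited and how fast she grew: ln(V_bud/V_birth) = growth rate × G1 duration. At a given birth size, the wait barely depends on growth rate. Your slowest strain will therefore lose a quarter of its log gain with normal timing, and you could end up sequencing growth defects. Choose on G1 minutes instead.

1. Keep daughters born at least 100 minutes before filming stopped.
2. Cut the overlap between the central 80% of mutant and parental birth sizes into ten equal-width bins.
3. Subtract the parent's median duration from the mutant's in each bin, and average.
4. Combine per-bin rank-sum P values by Fisher's method. Require P < 0.001 and an effect larger than those between parental replicates.
5. Confirm the most negative scores with 300 daughters, check that their size-matched gain also falls, and sequence the best four.

Expect real shortenings of roughly ten minutes. This plan assumes that deletions slow cells as poor nutrients do, so also check that parental curves of duration against birth size coincide on carbon sources covering your growth rates.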